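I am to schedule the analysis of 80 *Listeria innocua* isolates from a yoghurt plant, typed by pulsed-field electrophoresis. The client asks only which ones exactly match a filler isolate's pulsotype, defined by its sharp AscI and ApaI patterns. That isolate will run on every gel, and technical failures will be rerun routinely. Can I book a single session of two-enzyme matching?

Drift between gels doesn't worry me, since the reference runs on each.

Demanding two patterns could exclude a whole class of real cases, much as amplitude thresholds would probably exclude valid proton currents from very small cells. Some *L. innocua* clones never give usable ApaI patterns, and a general persistence survey could lose its main residents that way.

For that to hurt here, an excluded clone would have to belong in my answer. My target, though, has an ApaI pattern. A clone that reproducibly lacks one cannot be an exact match, however common it is in the plant.

I'll book the single session, compare both profiles with the reference in the ordinary way, and report the isolates indistinguishable from it with both enzymes.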